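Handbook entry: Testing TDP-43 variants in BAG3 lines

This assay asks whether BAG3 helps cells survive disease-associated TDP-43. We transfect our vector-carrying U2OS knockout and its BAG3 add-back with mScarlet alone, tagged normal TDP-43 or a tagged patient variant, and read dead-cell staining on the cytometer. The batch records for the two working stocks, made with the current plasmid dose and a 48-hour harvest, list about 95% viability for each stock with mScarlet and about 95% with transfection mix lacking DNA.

1. Use the recorded stocks and plasmid dose. Cells short of a quality-control factor are sometimes killed by a fluorescent protein alone, and dividing by that control then makes them look tougher than they are and shrinks the apparent rescue. Both our stocks survive mScarlet as well as they survive the DNA-free mix, so the ordinary calculation against mScarlet applies.

2. Seed both lines at matched density, with wells for mScarlet, normal TDP-43, each patient variant and the routine DNA-free mix. Transfect them together, so that differences between days are not mistaken for differences between lines.

3. Harvest at 48 hours, pooling the medium with the attached cells, and add a far-red exclusion dye. Dead cells often float, and discarding them inflates survival.

4. Set the mScarlet threshold using the DNA-free wells. In transfected wells, record the dye-negative fraction of mScarlet-positive single cells and call it V. This keeps untransfected neighbours from diluting the effect. Use the same gating rules for both lines.

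5. For each TDP-43 construct, calculate V(construct) / V(mScarlet) within the same line and run. A harmless tag is the best-matched reference, because those cells have also taken up DNA, expressed a protein and passed through the fluorescence gate.

6. Repeat on at least three separate days and compare the ratios between lines. A consistently higher ratio in the add-back indicates protection by BAG3. Since the denominators are sound, similar ratios can be read at face value as no detectable protection under these conditions.

7. Compare each patient variant with normal TDP-43 before blaming the mutation. Excess normal TDP-43 can itself harm cells, so only the additional loss belongs to the variant.

8. File the raw viable fractions with the ratios and stock identifiers. Tolerance of the tag is a property of these particular derivatives, and any newly transduced line needs its own batch record.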